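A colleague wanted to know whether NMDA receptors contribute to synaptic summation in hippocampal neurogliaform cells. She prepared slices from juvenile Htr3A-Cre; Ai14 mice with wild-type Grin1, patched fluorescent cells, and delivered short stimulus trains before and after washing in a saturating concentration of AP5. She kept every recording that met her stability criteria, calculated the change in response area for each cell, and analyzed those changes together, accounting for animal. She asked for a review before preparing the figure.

Her analysis is appropriate. The reason to hesitate over this driver arises when it is used to delete floxed Grin1 and fluorescence is taken as proof of loss. In that setting, roughly half of labeled neurogliaform cells can keep NMDA/AMPA ratios above 1, and only around a quarter lose the synaptic NMDA current entirely. Older juveniles fare no better, although Nkx2.1-Cre gives almost complete loss with the same allele. One would then measure the ratio in each cell, split the sample at the lower limit of matched controls, and use the escaping cells as neighbors for comparison.

Her mice, however, have wild-type Grin1, and the receptors are silenced by a drug in the bath. Cre only shows her where to put the pipette. AP5 acts on every recorded cell regardless of what Cre has recombined, so incomplete deletion cannot hide an untreated subgroup in her average.

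She needs no ratio cutoff and no additional recordings to allow for escape. Each cell already supplies its own baseline. She should plot the paired values and report the mean change with its confidence interval, as planned.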